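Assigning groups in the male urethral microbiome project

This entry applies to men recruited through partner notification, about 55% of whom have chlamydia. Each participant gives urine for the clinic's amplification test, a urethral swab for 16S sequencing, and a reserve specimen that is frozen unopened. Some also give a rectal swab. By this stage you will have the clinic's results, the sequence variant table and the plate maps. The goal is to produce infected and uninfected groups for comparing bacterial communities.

1. Calculate how many test-negative men are likely to be infected. Use p(1−Se)/[p(1−Se)+(1−p)Sp], entering prevalence as p, clinical sensitivity as Se and specificity as Sp. With near-perfect specificity and sensitivities of 90 to 95%, our prevalence gives about 6 to 11%. Simply copying the clinic's labels would put all these men among the controls.

2. Search every library for Chlamydia trachomatis before fixing the groups. Verify that the reference database can assign it, because specialized databases may omit it.

3. Retain and flag reads in test-negative men. This matters most, because the urine assay's low detection limit says nothing about organisms collected only on the swab. If the flagged share fits step 1, missed infection is a sufficient explanation.

4. Inspect the blanks and plate maps. Comparable reads in blanks, or reads that track heavily infected neighbors, point toward contamination instead.

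5. Extract each flagged man's reserve specimen separately and run species-specific qPCR in replicate. Reusing the sequencing extract would carry over any contamination in it. Include blanks and men negative by both methods, since similar positivity among them would undermine the confirmation.

6. Reclassify confirmed men as infected. Save their original labels and run the analysis both ways, so that readers can see the effect of the change.

7. Record rectal status separately, because one site does not establish infection at another. Confirmed men with unresolved rectal status stay in the main comparison but are left out of analyses of rectal involvement.

8. Keep every clinic-positive man in the infected group. Sequencing misses a large share of infections, so absent reads cannot clear him.

9. Plot read abundance against qPCR burden in infected men. A real signal should rise with burden, although agreement may be only moderate.

The evidence that most flagged cases confirm is thin and comes from women, so track our own confirmation rate. Detecting DNA also does not prove that the organisms are alive.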